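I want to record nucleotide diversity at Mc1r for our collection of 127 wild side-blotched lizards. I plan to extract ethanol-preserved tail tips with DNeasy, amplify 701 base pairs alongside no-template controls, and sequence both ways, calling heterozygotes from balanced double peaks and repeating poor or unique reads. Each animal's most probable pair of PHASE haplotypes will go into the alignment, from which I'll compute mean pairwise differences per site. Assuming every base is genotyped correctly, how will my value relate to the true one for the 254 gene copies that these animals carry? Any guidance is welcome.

My first thought is PHASE, because taking each animal's most probable pair ignores uncertainty and tends to favour common haplotypes. Some pairs may well be wrong, so I need to know whether that reaches this statistic. Mean pairwise difference can be summed one site at a time: if k of the 254 copies carry one base and the rest carry another, exactly k(254 − k) pairs differ there. Swapping bases between an animal's two haplotypes leaves k unchanged. Even completely wrong phasing would therefore have no effect, although it would matter for haplotype diversity, networks or linkage disequilibrium.

Next I wonder what the handling does to the DNA. Ethanol storage can leave it somewhat fragmented, and ethanol or salts carried over from the column can inhibit PCR, but these cause weak or failed reactions, and 701 bases from tail tissue is undemanding. The polymerase makes scattered errors that disappear into the bulk Sanger signal, and any chimeras only shuffle phase. A variant under a primer could hide one allele, but that would be a genotyping error, which the stated assumption excludes.

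That leaves the bookkeeping. Collapsing identical haplotypes or dropping animals with uncertain phase would change the allele counts, but the plan enters both copies from every animal, so I see no loss there.

I conclude that your value will equal the true nucleotide diversity of those 254 copies over the sequenced region exactly. Keep two sequences for every animal, including homozygotes, sum the differences over all 32,131 distinct pairs, and divide by that number and by 701, or by the trimmed length if the 701 includes primers. Calculating it directly from the unphased allele counts should return the identical number.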